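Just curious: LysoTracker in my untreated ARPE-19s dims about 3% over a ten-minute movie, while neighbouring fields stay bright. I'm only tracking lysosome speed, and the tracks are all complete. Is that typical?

Yes, that's typical, and 3% over ten minutes is very little for LysoTracker. Dimming confined to the field you're imaging is almost certainly mild photobleaching. The neighbouring fields stay bright because they haven't had the same light exposure, whereas dye washing out would affect the whole dish.

It shouldn't matter for your speed measurements. Tracking software calculates speed from the position of each spot in successive frames, and such a small drop in brightness makes practically no difference to how precisely it finds the centre. Bleaching becomes a nuisance when faint lysosomes fall below the detection threshold and their tracks break up or end early. Your complete tracks show that this isn't happening.

There's no need to apply bleach correction or change the acquisition. Keep the same illumination, exposure and frame interval across the conditions you compare. The frame interval matters most, because lysosomes move in short runs with pauses and reversals, and sampling less often misses some of that movement and makes them appear slower.

If you record several movies from one dish, move a couple of field widths between them so that each starts with cells that haven't been illuminated. Otherwise, your settings sound well suited to the job, and you can use the movies as they are.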